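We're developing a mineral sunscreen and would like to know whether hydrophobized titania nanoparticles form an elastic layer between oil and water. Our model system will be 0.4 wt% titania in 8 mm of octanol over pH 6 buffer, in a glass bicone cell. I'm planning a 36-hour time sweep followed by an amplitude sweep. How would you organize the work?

Find out how long the titania stays suspended before you book the rheometer. Hydrophobized silica is known to settle in octanol over buffer, and the negatively charged kind gives a modulus that is still growing two days later, even with predried oil. You also have dense particles in an upper oil that absorbs water, so a stiffening trace could come from a deposit.

Fill three glass vessels with 8 mm of dispersion, one using dry octanol, one buffer-saturated octanol, and one dry octanol resting on buffer. Over 36 hours, photograph any haze or deposit and assay small samples of the upper oil for titania. Count a falling concentration as settling even if the sample looks unchanged.

Meanwhile, look for adsorption by measuring pendant drop tension with and without titania. Positively charged silica at neutral pH makes a useful control because it lowers the tension.

If all three samples stay dispersed, presaturate the liquids, keep your schedule and read the modulus normally. If any settles, start with the most stable condition, move the amplitude sweep ahead of the onset, and claim an adsorbed layer only with separate evidence of adsorption.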